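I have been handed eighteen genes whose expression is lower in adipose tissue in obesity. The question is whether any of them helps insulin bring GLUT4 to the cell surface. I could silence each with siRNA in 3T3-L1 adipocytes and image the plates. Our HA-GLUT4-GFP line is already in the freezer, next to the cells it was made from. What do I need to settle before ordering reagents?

Normally I would read the tag, but that could cost me real regulators. At least one 3T3-L1 reporter line largely misses knockdown effects on endogenous surface GLUT4, even though its overexpression is modest and its fractionation and Akt inhibitor sensitivity look normal. Those checks therefore cannot clear ours. Before using it, I would need to compare Rab10 and Trarg1 knockdowns in both lines, and I would still retest important negatives in parental cells. I'll put all eighteen straight into parental adipocytes, stain surface GLUT4 with LM048, and measure total GLUT4 to distinguish protein loss from faulty trafficking.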